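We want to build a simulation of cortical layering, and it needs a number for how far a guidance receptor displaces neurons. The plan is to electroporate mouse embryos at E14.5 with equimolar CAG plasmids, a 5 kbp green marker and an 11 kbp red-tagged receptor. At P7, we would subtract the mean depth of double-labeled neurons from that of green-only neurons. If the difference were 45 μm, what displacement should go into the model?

Match the plasmid sizes before estimating that parameter. The reason follows from how cells enter each group.

1. In mouse cortex, larger plasmids label superficial neurons, while smaller ones also label deeper neurons, despite equal molarity and identical promoters.
2. Green-only cells therefore average about 30–40 μm deeper even with an inert receptor.
3. Thus, measured difference = receptor effect + labeling offset, and the offset could supply most of your 45 μm.
4. Equal sizes largely remove the second term.

Lengthen the green plasmid to 11 kbp and fit the model to depths obtained with that pair.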